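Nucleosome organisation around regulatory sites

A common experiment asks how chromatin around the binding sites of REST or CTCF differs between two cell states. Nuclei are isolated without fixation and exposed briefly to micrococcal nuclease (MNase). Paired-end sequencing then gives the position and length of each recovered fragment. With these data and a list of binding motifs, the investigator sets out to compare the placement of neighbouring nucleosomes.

Fragment length alone does not identify a nucleosome. Under these conditions, sites bound by large complexes can release pieces of about 122–137 bp, sometimes longer. The customary 130–200 bp selection may thus mistake bound factor for a nucleosome. Because mild digestion leaves linker attached to many nucleosomes, longer fragments give a cleaner view of the flanks.

1. Assign 162–188 bp provisionally to flanking nucleosomes and 122–137 bp to the central signal. Omit 138–161 bp from the flanking profile, accepting the loss of canonical 147 bp fragments.

2. In the state with strongest binding, plot length against midpoint distance from the motif. Place the nucleosome minimum above the lengths where the central cluster fades, while preserving the flanks. These sites contribute too few fragments for a genome-wide histogram to help.

3. Use identical windows across comparably digested samples. For each class, count midpoints in 10 bp bins, smooth over three bins, and divide by the mean of the plotted region. The result describes positioning rather than absolute occupancy.

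4. Verify that short fragments peak on bound motifs and long fragments form arrays around a gap. The gap does not establish that nucleosomes are absent, since central fragments at CTCF sites may include fragile ones.

5. Cluster sites by central signal in the bound state, and display both classes for those clusters in every state. Averages can conceal subsets.

6. Before assigning identity or inferring factor loss, perform factor ChIP in each state and H3 ChIP after light and heavier digestion. Central H3 that declines with digestion suggests fragile nucleosomes. Arrays alone do not demonstrate binding.

These windows rest on narrow evidence, and laboratories disagree about the central particle, so step 2 is essential. Repeat it for crosslinked material, heavier digestion or other factors. For genome-wide nucleosome calling or factors with small footprints, about 138–161 bp remains reasonable.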